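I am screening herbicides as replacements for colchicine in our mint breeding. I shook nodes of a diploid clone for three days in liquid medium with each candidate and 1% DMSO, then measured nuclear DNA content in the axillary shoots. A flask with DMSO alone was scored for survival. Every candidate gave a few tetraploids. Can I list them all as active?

Your DMSO flask was scored for survival but never for ploidy. Shaking with solvent can itself yield tetraploids, so inactive compounds could look weakly active. Whether mint does this needs checking.

Run flow cytometry on one shoot per surviving control node, matched for handling and timing. You need about 60, all diploid, to exclude a 5% background, so repeat with equal, larger groups if necessary. Subtract control yield from each candidate's yield, attach a confidence interval and apply Fisher's exact test. Until a candidate exceeds that control, list its activity as unknown.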